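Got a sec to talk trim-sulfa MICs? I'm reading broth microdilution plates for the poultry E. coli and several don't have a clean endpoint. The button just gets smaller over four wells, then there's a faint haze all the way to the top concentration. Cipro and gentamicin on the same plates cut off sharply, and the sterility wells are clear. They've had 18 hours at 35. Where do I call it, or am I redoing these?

You shouldn't need to redo them. That sounds like ordinary trim-sulfa trailing, which happens because the cells manage a few divisions before their folate runs out. Call the MIC at the lowest concentration that reduces growth by at least 80% compared with the growth control, and ignore the faint haze above it. Your incubation is fine, and the sharp cipro and gentamicin endpoints and clear sterility wells argue against contamination.

In practice, compare each of those four wells directly with the growth control and pick the first with about a fifth of its growth or less. Use a reading mirror or dark background, and read them now, since longer incubation makes trailing worse. A substantial button all the way to the top means resistance. The CLSI Enterobacterales breakpoints are 2/38 µg/mL or less for susceptible and 4/76 or more for resistant, so get a second reader if your candidate wells straddle that line.

Check that E. coli ATCC 25922, if you ran it, reads 0.5/9.5 or less by the same rule. If it does, record your results. If it reads high, the trim-sulfa results need repeating, and I'd suspect a heavy inoculum first. Aim for 5 × 10^5 CFU/mL and check by diluting 10 µL from the freshly inoculated growth control into 10 mL of saline and plating 100 µL, which should give about 50 colonies.

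The other possibility is excess thymidine in the broth, which lets cells bypass the drugs. Enterococcus faecalis ATCC 29212 should also read 0.5/9.5 or less, so change your Mueller-Hinton lot if it reads higher with a correct inoculum.

For any isolate you still can't call, run a 1.25/23.75 µg disk and ignore slight growth inside the zone. Susceptible is 16 mm or more, and resistant is 10 mm or less. Photograph a few of today's trailing rows with your chosen wells marked so that everyone reads the remaining isolates the same way.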